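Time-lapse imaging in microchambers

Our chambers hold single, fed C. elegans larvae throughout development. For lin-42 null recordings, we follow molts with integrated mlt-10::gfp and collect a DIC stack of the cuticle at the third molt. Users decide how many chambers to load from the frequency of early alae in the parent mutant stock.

1. Measure penetrance in the actual imaging strain before loading. Expect mlt-10::gfp to remove most early alae and scm::gfp nearly all, so the parent's frequency will mislead you.

2. Score about 20 fed, stage-matched mutants with and without the reporter by DIC. Compare any and complete alae by Fisher's exact test to expose gross suppression.

3. If they differ, record unmarked animals or try elt-5::his-24::mCherry, which largely spares alae, and time molts by ecdysis.

4. Recheck every new reporter and mutant pairing, because the evidence covers only one null allele.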